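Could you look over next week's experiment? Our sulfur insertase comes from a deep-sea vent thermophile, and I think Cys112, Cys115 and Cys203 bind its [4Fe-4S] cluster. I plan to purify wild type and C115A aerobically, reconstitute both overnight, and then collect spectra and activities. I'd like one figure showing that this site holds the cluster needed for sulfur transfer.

Record spectra before you reconstitute, giving both proteins equal time in air. Divide C115A's A410/A280 by wild type's, then repeat after reconstitution and desalting, and show both stages. Overnight loading could turn roughly half occupancy into a near-normal spectrum with about two-thirds activity, making C115A a poor negative control. Precedent is slim, so test this by adding the other singles, the three doubles and the triple. Confirm folding and plot their activities together, looking for a decline with each cysteine removed. Treat the identically reconstituted triple as your likely cluster-free baseline.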